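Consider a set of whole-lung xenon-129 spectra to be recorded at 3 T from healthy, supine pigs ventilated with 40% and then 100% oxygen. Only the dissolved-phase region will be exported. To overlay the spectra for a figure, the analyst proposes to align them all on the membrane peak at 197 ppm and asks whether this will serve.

The chosen anchor is the whole-lung membrane peak, which stays near 197 ppm at both oxygen settings in such animals. Alignment goes wrong when the red cell peak is assumed to be stationary: in pigs it falls about 2 ppm over this range, even with arterial blood already saturated. Membrane alignment makes no such assumption and preserves the spacing between the peaks. Add 197 minus the fitted membrane position to each spectrum's ppm axis, name the reference in the caption, and overlay the spectra as proposed.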